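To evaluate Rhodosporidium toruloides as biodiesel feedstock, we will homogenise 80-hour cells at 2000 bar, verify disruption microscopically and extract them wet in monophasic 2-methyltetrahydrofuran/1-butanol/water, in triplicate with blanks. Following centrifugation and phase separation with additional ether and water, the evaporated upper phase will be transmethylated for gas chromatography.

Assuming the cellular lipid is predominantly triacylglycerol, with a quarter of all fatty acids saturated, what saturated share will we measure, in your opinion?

Let's follow the fatty acids from cell to detector, remembering that we are measuring a ratio, so a loss matters only if it treats saturated and unsaturated chains differently.

We start with most chains in triacylglycerol droplets and a minority in membranes. Homogenisation exposes both, and microscopy tells us that we haven't left a large population sealed inside cells. Next comes the solvent, which could favour some lipid classes over others. However, the ether and butanol dissolve both neutral and polar lipids, and saturated chains mostly share their glycerol backbones with unsaturated ones, which makes them hard to sort. Suppose that membranes hold a tenth of the chains, only 15% of them saturated, and we lose all of those to the pellet or interface. Our result moves from 25% to only about 26%. When we split the phases, the oil goes overwhelmingly upwards, and any extract left wetting the debris has the same composition as the rest.

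During evaporation, the lipids are too involatile to escape, but polyunsaturated chains could oxidise, particularly if the 2-methyltetrahydrofuran contains peroxides. This yeast's main unsaturated chain is the fairly resistant oleate, though. We would have to destroy about a tenth of all unsaturated chains just to reach 27%, which is unlikely with fresh solvent and gentle drying.

At transmethylation, leftover butanol could divert some chains into butyl esters. Drying and a large excess of methanol keep that small, and it would affect saturated and unsaturated chains much alike. The resulting C16 and C18 methyl esters then give very similar flame ionisation responses per unit mass.

We should therefore measure about 25% saturated fatty acids, within roughly one or two percentage points. Solvent proportions may change how much lipid we recover, but should barely change its saturated share.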